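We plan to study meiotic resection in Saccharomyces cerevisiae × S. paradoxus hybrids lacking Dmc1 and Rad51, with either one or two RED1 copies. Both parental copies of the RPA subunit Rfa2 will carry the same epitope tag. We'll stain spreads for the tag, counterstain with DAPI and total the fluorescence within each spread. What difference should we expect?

Best answer: Most people would worry about the antibody favouring one parent's protein, but your shared tag takes care of that.

I'd look harder at converting everything detected into one biological product. When other material gives the same signal, the product is overestimated. People who score virus-like particles by pelleting their structural protein can get a strong band with no recognisable particles, probably because aggregates shed on membranes come down too.

Your equivalent may be large RPA clumps in DAPI-poor regions. In S. cerevisiae these turn up more often as Red1 drops. If hybrids behave similarly, your one-copy strain could look brighter than its resection warrants. Their share of the signal isn't established, so I can't say by how much.

Don't read total Rfa2 as resected DNA, since even rad50S cells, which make breaks but cannot resect, have these clumps. Build rad50S versions of both hybrids and use them to define clumps by size and weak DAPI. Count clump-bearing nuclei among at least 100 per strain, and measure chromosomal foci and tracks outside the clumps. Then test tract length on a hotspot Southern blot.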